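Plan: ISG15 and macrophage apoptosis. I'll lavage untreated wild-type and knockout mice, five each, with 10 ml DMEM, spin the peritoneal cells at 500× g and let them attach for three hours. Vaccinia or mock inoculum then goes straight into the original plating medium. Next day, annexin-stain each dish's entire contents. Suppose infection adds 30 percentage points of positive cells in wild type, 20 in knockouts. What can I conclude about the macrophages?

There is no wash after attachment. Adherence enriches macrophages only if the unattached cells are removed, and here everything stays in the dish and gets stained. Macrophages make up roughly a third to a half of a resting lavage, with much of the rest being B and T cells, which die readily overnight.

That is ample to explain a ten-point gap. If half the cells are lymphocytes, a 20-point difference in their response would produce it with no macrophage difference at all. A different cell mix in the knockouts could do the same. Subtracting mock values removes baseline death, but not infection-induced death in other cells.

I could conclude only that infection raises annexin positivity less in total knockout peritoneal cells, assuming the gap holds across mice. To attribute it to macrophages, I'll wash off unattached cells before infection, then collect both floating and attached cells the next day and score annexin with a viability dye within the F4/80-positive, CD11b-positive gate.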